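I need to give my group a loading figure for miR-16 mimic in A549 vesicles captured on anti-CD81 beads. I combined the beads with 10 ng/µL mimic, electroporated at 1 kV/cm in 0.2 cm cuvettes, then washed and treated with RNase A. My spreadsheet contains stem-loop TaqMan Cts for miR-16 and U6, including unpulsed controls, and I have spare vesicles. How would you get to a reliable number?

A quick calculation would overstate the cargo inside your vesicles while understating the fold gain from pulsing. Both errors come from mimic stuck to the beads, some of which withstands washing and RNase A. Use your spare material as follows.

1. Block before adding miR-16, as this matters most. With the beads in half the final buffer volume, add poly(A) carrier RNA to 25 µg/mL. Allow 5 minutes at room temperature, then complete the volume and add mimic.
2. Apply 0, 200 or 600 V in short pulses, after ruling out arcing in plain buffer. The highest setting, 3 kV/cm, is likely to load most.
3. Move samples promptly into 5 mM EDTA and ice them for 45 minutes.
4. Wash once with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh solution for 20 minutes at room temperature.
5. Report E_miR-16^ΔCt_miR-16 divided by E_U6^ΔCt_U6, with E the per-cycle amplification factor and ΔCt unpulsed minus pulsed.

These amounts are not widely validated. Confirm that poly(A) reduces unpulsed signal, and challenge the loaded sample with detergent and nuclease before claiming encapsulation.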